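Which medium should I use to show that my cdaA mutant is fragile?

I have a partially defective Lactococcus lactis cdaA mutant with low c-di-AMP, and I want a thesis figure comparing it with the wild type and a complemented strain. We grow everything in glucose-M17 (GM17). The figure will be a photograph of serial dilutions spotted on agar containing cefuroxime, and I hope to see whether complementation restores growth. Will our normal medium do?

Stay with GM17 for both the cultures and the plates.

The medium does become a problem with these mutants when you measure lysis in water. Growth with added NaCl makes them lyse less even after they have been washed, so that experiment calls for unsalted glucose-yeast extract broth. Your readout, however, is colony growth on cefuroxime, and that sensitivity shows plainly on GM17 agar. Changing media would mean working out new conditions for a phenotype you can already see.

1. Grow all three strains overnight from single colonies in GM17 at 30°C without shaking. Maintain selection if the complementing gene is on a plasmid.
2. Pour GM17 plates with and without cefuroxime, adding the drug once the agar has cooled to about 50°C. If you have no working concentration, prepare a twofold series reaching up to the level that begins to inhibit your wild type.
3. Adjust the cultures to the same OD600, so that each strain starts at a similar density.
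4. Make six tenfold dilutions of each in GM17, changing tips between them.
5. Spot 5 µL of every dilution, with all three strains on each plate, and let the spots dry.
6. Incubate at 30°C for one to two days, and photograph the plates at the same time.

To read the result, find the last dilution at which each strain grows on cefuroxime and compare it with that strain's drug-free row. This keeps a smaller viable inoculum from being mistaken for drug sensitivity. The mutant should stop growing earlier in the series than the wild type, and successful complementation will move it back toward the wild-type pattern.

For the figure, choose the concentration that most clearly separates mutant from wild type, and show that GM17 plate beside its drug-free control.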